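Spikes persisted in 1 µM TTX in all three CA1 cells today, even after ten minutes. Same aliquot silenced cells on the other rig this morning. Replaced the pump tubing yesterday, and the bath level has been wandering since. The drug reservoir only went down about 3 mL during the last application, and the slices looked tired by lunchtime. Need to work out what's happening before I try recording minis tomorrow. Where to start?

Start with the perfusion, because the TTX probably isn't reaching the slice. Using 3 mL in ten minutes is about 0.3 mL/min, against the usual 2 to 3, and may barely clear the dead volume. Poor oxygen delivery would explain the tired slices too.

Collect the inflow for two minutes from each reservoir, then check these in order:

- If both are slow, suspect the new tubing. Compare its bore with the old piece, reseat it and adjust the clamp tension.
- If bubbles appear or flow is intermittent, remake the connections you disturbed, especially upstream of the pump.
- If only the drug line is slow, clear any kink, airlock or sticking valve.

Once inflow is steady, adjust the suction until the level holds. Run dye through the empty chamber to time the exchange, rinse well, and recheck bath temperature at the restored flow. If the pump won't cooperate, gravity feed with carbogenated ACSF will do for tomorrow.

Before collecting minis, use a fresh slice and confirm that TTX abolishes spikes during current steps, usually within five to ten minutes of arrival. If your mini internal contains caesium or QX-314, watch the evoked synaptic response disappear instead. Should spikes survive with good flow, check their shape, since broad, high-threshold events are probably calcium spikes.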